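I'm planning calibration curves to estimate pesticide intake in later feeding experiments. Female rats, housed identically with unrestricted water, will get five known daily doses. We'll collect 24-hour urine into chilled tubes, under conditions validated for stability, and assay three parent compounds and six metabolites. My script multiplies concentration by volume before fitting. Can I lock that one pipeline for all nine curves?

Best answer: Most people would ask about breakdown during collection, which your stability validation settles. I'd look instead at applying one adjustment to everything without knowing how much noise it addresses. Whenever you multiply by a measured quantity you inherit its error, whether or not it cancels anything.

A whole day's urine from identically kept rats probably varies only modestly in dilution, while its recorded volume depends on how much stays on the funnel. Lipophilic compounds may hardly respond to flow anyway. Your curves could therefore get looser, widening every intake estimate made from them.

Amount excreted can track dose worse than concentration for most of a panel like yours. On the sparse evidence available, even polar metabolites gain only about 0.01 to 0.06 in R² when they gain at all, so don't assume that their scatter is mainly dilution.

Make concentration the script's default. Check that volume doesn't trend with dose, then fit each curve both ways and bootstrap animals within dose groups for the R² difference. Lock in amount only for those analytes where it clearly wins.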